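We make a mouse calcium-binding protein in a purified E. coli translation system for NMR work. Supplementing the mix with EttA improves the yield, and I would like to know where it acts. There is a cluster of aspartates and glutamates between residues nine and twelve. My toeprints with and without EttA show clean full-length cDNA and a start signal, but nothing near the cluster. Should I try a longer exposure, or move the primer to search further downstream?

A toeprint forms when reverse transcriptase runs into a ribosome that is still sitting on the mRNA. A stable stall therefore gives a band. An acidic nascent peptide, however, can destabilise the ribosome, which probably falls off and lets the enzyme read straight through. Your cluster could be the rescue site and stay invisible at any exposure. Keep your primer and try to hold the ribosomes there.

1. Purify EttA-EQ2 alongside active EttA. With glutamines replacing its two catalytic Walker B glutamates, it binds ribosomes with a vacant E site and cannot use ATP hydrolysis to depart. It arrests bacterial growth, so keep it repressed until induction.
2. Build a second template with the cluster's aspartates changed to asparagine and its glutamates to glutamine.
3. Translate both templates with buffer, with 5 µM EttA and with 5 µM EttA-EQ2. These six reactions are the core of the experiment.
4. For each template, add a ribosome-free control, a sequencing ladder and a retapamulin or thiostrepton reaction to mark initiation.
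5. Expect the mutant to stop some ribosomes at the start codon while others travel on to the cluster. If you get only the start band, try less mutant.
6. Place each P site about 15–16 nucleotides upstream of its toeprint.

Because the mutant itself inhibits translation, attribute an internal band to the cluster only if the identically treated neutral template lacks it. If that band appears with mutant but not buffer, you have probably captured an unstable complex. A fainter band there with active EttA is compatible with rescue. A buffer band that active EttA clears would instead indicate a rescued stable stall.

This approach rests on qualitative evidence from few templates, so verify your site with single substitutions in a reporter, especially as the P site may fall beside the causal codon. To claim drop-off, you would also need a separate test, such as detecting released peptidyl-tRNA.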